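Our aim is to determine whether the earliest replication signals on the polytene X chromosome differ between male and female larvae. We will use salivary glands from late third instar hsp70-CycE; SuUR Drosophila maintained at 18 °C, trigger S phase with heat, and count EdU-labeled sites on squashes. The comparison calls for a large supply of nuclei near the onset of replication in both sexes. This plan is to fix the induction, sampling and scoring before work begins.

All larvae will receive 30 minutes at 35 °C. This choice has the greatest effect on the number of usable nuclei. The standard 37 °C shock disperses S-phase entry in these glands, so that complete labeling takes on the order of two to three hours. A fixed collection would then mix unstarted, early and more advanced nuclei, and differences in progress could be mistaken for differences between the sexes. After 35 °C, very early nuclei appear in every gland at 70 minutes, and all nuclei incorporate EdU by 90.

1. We will sex larvae and select those about to pupate, to minimize leftover natural S phases.
2. Males and females will be pulsed together in a bath verified at 35 °C. Stage-matched animals of each sex will remain unshocked.
3. Recovery will take place at room temperature, timed from removal from the bath.
4. Glands will be dissected at 70 minutes for the first entrants and at 90 minutes for the fully replicating population.
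5. Each gland will spend 8 minutes in 4 µM EdU and will be fixed immediately afterward.
6. The first batch will confirm the schedule in our stock. We will look for groups of early nuclei at 70 minutes, complete labeling at 90, and incomplete labeling in the unshocked controls.
7. For every gland, we will record both the labeled fraction and the replication pattern of each nucleus. Complete labeling will not be accepted by itself as evidence of synchrony.
8. Because some variation in stage persists after this pulse, nuclei will be staged by their autosomal patterns before sites on the X are counted.

Conclusions will be confined to early S phase, since induced replication appears to stall partway through. The primary comparison will use very early nuclei from the 70-minute collection, matched for pattern, with the larva as the unit of replication.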